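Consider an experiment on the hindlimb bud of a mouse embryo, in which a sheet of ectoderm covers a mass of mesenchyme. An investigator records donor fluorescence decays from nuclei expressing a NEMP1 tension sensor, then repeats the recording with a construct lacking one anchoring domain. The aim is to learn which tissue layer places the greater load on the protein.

A construct designed to bear no force must still be validated as a baseline. Losing an anchor normally increases FRET and shortens donor lifetime, as with cadherin sensors in embryos. NEMP1 and nesprin-2G controls in mouse embryos can do the opposite, so that subtraction yields an apparently negative tension. How widely this happens is unknown, and it does not demonstrate compression.

Begin by comparing sensor and control means. Confirm that a donor-only construct outlasts both, and that the control reaches the envelope and reads alike in both layers. Next, perturb the sensor itself. Rho-kinase inhibition should lower its lifetime relative to vehicle, while stretch may raise the mean or merely widen the distribution. Accept the control as a baseline only if it also reads shorter and relaxation draws the sensor towards it. Report relative tension from the same sensor across layers, with embryos as replicates.

Throughout, treat any fast decay component as probable autofluorescence. Estimate its lifetime from the whole field, fix it in each nuclear fit and report the slower lifetime alone.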